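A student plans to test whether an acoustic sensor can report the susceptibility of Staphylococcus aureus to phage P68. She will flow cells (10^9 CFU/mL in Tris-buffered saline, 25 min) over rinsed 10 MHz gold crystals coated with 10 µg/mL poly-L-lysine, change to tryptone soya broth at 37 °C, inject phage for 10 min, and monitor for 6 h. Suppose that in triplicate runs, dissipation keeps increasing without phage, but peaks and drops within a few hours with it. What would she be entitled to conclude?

I read rising dissipation as a growing, soft bacterial layer, and a delayed peak and fall as that layer being lost or broken down. If lysis turned out to be the wrong explanation, what would the phage-free control have missed?

My first thought is detachment, since the sensor cannot distinguish a cell that bursts from one that leaves. But the control has the same coating, broth and flow, and its signal keeps rising. A disturbance from the injection should appear within minutes, so it explains a reversal hours later poorly.

I also wonder whether lytic enzymes carried in the phage stock, or very heavy phage adsorption, could damage cells without productive infection. Either would need a substantial dose, and should act mainly during or soon after the ten-minute pulse. Continued growth followed by decline fits infection and lysis much better.

I think she can conclude that the sensor reproducibly reports this strain's susceptibility to P68 within a few hours under these conditions, with phage-induced lysis the likeliest cause. The drop does not give a percentage killed, and claiming a general susceptibility test would require further strains, including resistant ones.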